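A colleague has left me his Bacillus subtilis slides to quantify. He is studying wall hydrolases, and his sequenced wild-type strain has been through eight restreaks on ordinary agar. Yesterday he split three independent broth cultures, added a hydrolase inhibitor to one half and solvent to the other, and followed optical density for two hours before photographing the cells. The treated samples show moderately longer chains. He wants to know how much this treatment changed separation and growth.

Eight restreaks and a modest chaining phenotype make me pause. Mutants propagated without a separation amidase can become much less impaired in a handful of passages, despite a clean genome. The evidence for that is narrow, but with a deletion strain I would compare fresh isolates against their descendants.

Here the passaged cells were wild type on ordinary agar. Their hydrolases were unhindered until yesterday's two-hour exposure, so those restreaks offered no separation defect to adapt to. The usual treated-versus-solvent comparison is right.

I'll hide the labels, count cells per chain in systematically chosen fields, and tally unresolved clumps separately. For each culture I'll plot both distributions and calculate the differences in median and upper-tail length. Growth rates will come from the slope of log optical density against time, bearing in mind that chains affect scattering. The three paired cultures are my replicates.

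I'll send him the differences and their spread as the effect of this dose over two hours. There is no reason to hunt for an earlier stock.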